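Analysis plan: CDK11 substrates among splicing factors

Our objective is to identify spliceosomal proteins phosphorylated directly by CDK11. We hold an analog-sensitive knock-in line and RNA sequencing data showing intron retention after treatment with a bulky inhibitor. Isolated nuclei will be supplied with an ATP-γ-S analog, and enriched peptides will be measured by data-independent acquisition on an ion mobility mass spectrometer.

The primary analysis will use knock-in cells that also express tagged CDK11-AS from a transgene. The splicing response demonstrates inhibition, but endogenous enzyme could still leave genuine substrates below detection, whatever the acquisition mode. Samples will qualify once immunoblotting shows elevated kinase and immunoprecipitation shows bound cyclin L.

Because evidence for this benefit comes from a different kinase, we will first assess labeling with and without the transgene against negative controls. Should the knock-in alone give robust, specific signal and recover known substrates such as SF3B1, we will analyze it instead.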